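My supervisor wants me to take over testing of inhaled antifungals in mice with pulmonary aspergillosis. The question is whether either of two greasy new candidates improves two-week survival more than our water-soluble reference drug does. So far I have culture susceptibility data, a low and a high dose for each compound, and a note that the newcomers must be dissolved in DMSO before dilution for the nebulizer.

The customary design puts all three drugs in 10% DMSO against one sham, which assumes that the solvent shifts every group by the same amount. If it selectively weakens the reference at its high dose, a mediocre newcomer will look like an advance, and the sham will give no hint why.

Something like this seems to happen with inhaled silver in bacterial pneumonia, where most high-dose protection can disappear. Support is sparse even there, and antifungals need their own test.

So the benchmark will be the reference in sterile water, measured against an infected water sham. The newcomers will share the least DMSO that keeps their highest doses in solution, measured against a sham inhaling that mixture. In the same run, I will give the reference in that mixture at both doses, purely as a bridge.

For each dose, I will take the reference's survival gain over sham in DMSO and subtract its gain in water. A confidence interval tight around zero would justify one vehicle in future, whereas a wide one settles nothing. If the gains differ, I can say which formulation worked better, but I cannot credit the molecule alone.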